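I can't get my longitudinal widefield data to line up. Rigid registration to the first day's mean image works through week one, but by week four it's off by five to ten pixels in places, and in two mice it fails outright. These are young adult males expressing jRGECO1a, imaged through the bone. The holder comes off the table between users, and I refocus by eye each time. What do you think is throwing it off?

My best bet is that the head sits at a slightly different tilt and focus each session. Remounting the holder changes pitch and roll, refocusing can change magnification, and rigid registration corrects neither. The worsening over weeks suggests that the skull's appearance is also drifting away from your day-one reference, especially in the two failures.

1. Check the geometry first. Mark 8 to 12 vessel branch points across the field in the first and week-four images, fit an affine transform, and test it on a few other points. If the error falls to a pixel or two, use that for the existing data. For future sessions, put the holder on a kinematic base, lock the lens focus and zoom, and focus by adjusting height against a saved vessel image.
2. Look for changes in the window. Clouding, bone remodeling and shifting jRGECO1a brightness can all mislead intensity-based registration. This is the likely cause if manual landmarks work where the automatic fit fails. Mask out the cement and edges, high-pass filter to emphasize vessels, and register to a mid-series template. Surface haze often improves with polishing and a fresh clear coat, but clouding beneath the cap won't.
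3. Inspect the head plates in the two failures. Skull movement relative to the plate within a session, or fluid under the cap, suggests loosening. Stop head-fixing any affected mouse and have it assessed for repair.
4. Consider growth last, since it should be small under a cemented cap in young adults. It would show as a steady increase in landmark spacing while the head plate's apparent size stays constant.

If too few vessels remain visible, align each session to the atlas using sensory-evoked maps, or bregma and the midline. Avoid flexible warping, which can absorb real changes in your maps.

At each session, overlay the live view on the reference before recording, so you catch a mismatch while it's still fixable.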